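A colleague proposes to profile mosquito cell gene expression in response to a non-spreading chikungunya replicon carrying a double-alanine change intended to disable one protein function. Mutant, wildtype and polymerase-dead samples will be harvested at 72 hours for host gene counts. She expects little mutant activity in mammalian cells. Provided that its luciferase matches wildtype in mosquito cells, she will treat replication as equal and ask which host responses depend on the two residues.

Sequence across the mutation in the harvested mosquito RNA before making any libraries. A chikungunya double-alanine replicon that is defective in mammalian cells is known to give normal mosquito signal, and wildtype can make up almost all of its RNA by 72 hours. If this construct behaves similarly, she would be comparing wildtype with wildtype and might conclude that the residues do nothing. Matching luciferase and a clean dead control would raise no alarm.

Add harvests at 24 and 48 hours. Use the two later samples for RT-PCR and Sanger sequencing, alongside the input transcript and a control lacking reverse transcriptase, and examine both codons for overlapping peaks.

Any wildtype peaks rule out describing that profile as the mutant's. Repeating from a fresh, verified clone may help, but the repeat needs sequencing as well. If only mutant appears, confirm by quantitative RT-PCR that it clearly exceeds the dead control, then check the other coding sequence for compensatory changes.

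Approve the transfections now, and release the library budget once the samples pass.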